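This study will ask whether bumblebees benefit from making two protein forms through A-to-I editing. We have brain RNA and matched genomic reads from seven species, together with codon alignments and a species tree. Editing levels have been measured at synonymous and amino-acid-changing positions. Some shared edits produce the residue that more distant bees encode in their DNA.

We will retain restorative sites, because ancestral G demonstrates tolerance without establishing compensation. Omitting the tested descendant, we will count ancestral recoding and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). If editability is worthless, at most NA = S × Nw/Sw prefer A. We therefore expect at least NA × RN + (N − NA) × RS replacements by G, where RN and RS are background nonsynonymous and synonymous A-to-G rates. A shortfall beyond simulated sampling error supports adaptation collectively. Cephalopod findings conflict and may not transfer, so we will separately vary species sampling and ancestral editing criteria.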